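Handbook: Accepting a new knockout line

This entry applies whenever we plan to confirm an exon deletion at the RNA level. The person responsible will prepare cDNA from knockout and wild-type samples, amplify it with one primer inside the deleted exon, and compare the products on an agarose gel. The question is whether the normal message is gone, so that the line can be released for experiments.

Scoring every knockout band as surviving message can condemn a good line. True mouse Rap1a knockouts give a band from two transcribed retrocopies, which are spliced mRNAs reinserted into the genome as DNA. The frequency among other genes is not established, so we include a cheap search in primer design.

1. Query genome assemblies with the spliced mRNA and look for matches without the parent's introns. Such loci survive the knockout and may retain both primer sites.

2. Record the positions that distinguish each match from the parent, because band size may not separate them. Include copies absent from expression databases, since they may still be transcribed.

3. Treat the RNA with DNase, and run positive and no-RT controls. A blank no-RT lane addresses DNA carryover only. Copy RNA still amplifies, even with junction-spanning primers.

4. Accept a blank knockout lane if the positive controls work, because copies can only add signal. If you also need to exclude exon-skipped transcripts, use primers outside the deletion.

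5. If the knockout gives a band and its no-RT control is blank, sequence it beside the wild-type product. Clone first if the trace is mixed, so that each read represents one molecule. An empty search does not excuse this step, as assemblies can lack a copy.

6. Alternatively, digest with an enzyme that cuts only the parent, and run undigested product alongside. Parental fragments should appear in wild type and be absent from knockouts. Include pure parental product to show complete digestion. Do not read all uncut material as copy, because parent-copy heteroduplexes can resist cutting.

7. Decide according to the source. If the knockout yields parental sequence or fragments, hold the line and investigate contamination, misgenotyping or incomplete deletion. If it yields only retrocopy product, record the normal message as absent and release the line.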